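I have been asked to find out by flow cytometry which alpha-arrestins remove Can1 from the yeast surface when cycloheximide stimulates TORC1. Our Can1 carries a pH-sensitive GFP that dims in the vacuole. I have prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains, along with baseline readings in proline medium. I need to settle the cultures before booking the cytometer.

Ordinarily I would keep proline for its low TORC1 activity, but there cycloheximide internalises Can1 even without Art1 and Bul1/2. The evidence is limited, though my triple mutant can check it. No detector could reveal a requirement that the cells bypass.

I will use 10 mM ammonium sulfate as sole nitrogen source, omitting arginine, lysine and histidine, which could recruit Art1. Cycloheximide still raises TORC1 activity there. After three hours at 50 µg/mL, I expect Bul1/2-dependent dimming relative to untreated cultures. Keeping proline would mean stimulating with ammonium instead, in recycling-defective ypt6Δ strains.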